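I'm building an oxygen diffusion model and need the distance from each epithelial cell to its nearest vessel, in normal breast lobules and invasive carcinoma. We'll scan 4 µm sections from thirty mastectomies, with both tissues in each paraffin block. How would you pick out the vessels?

Unequal fixation is the usual worry, but your paired tissues share a block. I'm more concerned that you must recognise one structure in two biological states. Any detector needs some particular feature, and variants without it register as nothing. A genome screen can overlook a bacterial gene in every carrier, probably because its reference is another species' version.

Your overlooked variant could be the normal capillary. Missing it would lengthen lobular distances and make healthy epithelium seem short of oxygen.

Most lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor, while carcinoma vessels mostly show CD31 without CD36. Laboratories disagree on this, so pilot both stains on the same section. Exclude adipocytes by shape, and check CD36-only structures for single-file red cells, a laminin sheath and continuity with CD31-positive vessels. Then measure to the nearest validated vessel carrying either marker.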